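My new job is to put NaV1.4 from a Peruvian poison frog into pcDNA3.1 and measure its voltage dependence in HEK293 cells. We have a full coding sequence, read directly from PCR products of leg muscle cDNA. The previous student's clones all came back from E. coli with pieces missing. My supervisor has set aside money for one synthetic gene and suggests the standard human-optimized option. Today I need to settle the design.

Standard optimization can leave this gene just as prone to rearrangement, because its goal is expression. I should spend our one order on maximum nucleotide divergence. For every amino acid, I will pick the codon furthest from the frog's, then clear out new repeats, promoter-like motifs, GC extremes and rare-codon runs. I will confirm an identical translation and tell the supplier not to reoptimize it. Such recoding has stabilized poison frog NaV1.4, but the evidence is narrow, so I will regrow the plasmid and sequence all of it before transfecting.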